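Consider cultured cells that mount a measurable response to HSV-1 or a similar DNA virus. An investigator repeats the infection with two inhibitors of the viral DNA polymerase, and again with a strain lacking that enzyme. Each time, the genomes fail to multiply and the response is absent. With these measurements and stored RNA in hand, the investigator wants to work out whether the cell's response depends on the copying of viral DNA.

Add a virus that cannot replicate but still transcribes abundantly, such as an existing ICP4 mutant of HSV-1. The need for it follows from how viral RNA accumulates.

Roughly, viral RNA equals the number of templates multiplied by the RNA accumulated per template. Every polymerase block cuts the first factor, so it removes replication and much of the RNA together. A response needing either would vanish. Losing ICP4 also prevents replication, but raises immediate-early output per template. This earlier block can leave a few times more RNA, helping to separate the explanations. The remaining steps follow.

1. Entry or an individual regulator could also matter. Alongside mock, wild type and the polymerase blocks, include a mutant with no immediate-early expression and single ICP0, ICP22 and ICP27 mutants.

2. Genotype only predicts behavior, so measure genome amplification, viral gene classes and the response everywhere. For tRNA, score precursors separately, because stable mature molecules dilute changes.

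3. Host shutoff alters library composition, so RNA comparisons need an external reference. Spike equal amounts of total RNA before ribosomal depletion, including drug-treated samples, and verify steady rRNA. Abundance = (viral reads / spike-in reads) × 1,000,000.

4. One counterexample defeats necessity. Tabulate what each infection completes, and look for induction without replication. Confirm it by genome qPCR and a second response assay. If there is none, dependence stays confounded unless a nonreplicating condition matches an inducing infection in viral RNA.

5. Either particular transcripts or their total could matter. List those higher in all inducers than in the polymerase-null infection, and test existing deletions against their parents. Nonsense mutants retain the RNA and cannot settle this. If no candidate is needed and induction tracks the total, adopt amount as a working hypothesis.

That last inference is only correlational and supplies no threshold. Redundant products or a mutant-specific route remain possible, and replication may still contribute in normal infection.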